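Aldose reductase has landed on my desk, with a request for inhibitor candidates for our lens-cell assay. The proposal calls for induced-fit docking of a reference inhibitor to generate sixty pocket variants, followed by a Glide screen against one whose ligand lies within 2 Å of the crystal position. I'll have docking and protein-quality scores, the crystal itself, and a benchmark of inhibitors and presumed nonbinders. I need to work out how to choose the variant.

That 2 Å cutoff needs an audition. In β2-adrenergic and adenosine A2A receptors, after ligand-directed refinement and ICM screening, some models that match the crystal pose underperform the crystal, while some mismatches outperform it. If my enzyme behaves likewise in Glide, the cutoff could remove my best pocket.

To get varied challengers, I'll average the normalized scores, keep 25 variants and tabulate their contact types residue by residue. I'll cluster at a Jaccard distance near 0.6, that distance being 1 minus shared contacts over contacts in either variant.

Four cluster leaders outside the cutoff will face four variants inside it, plus the crystal. I'll choose each side's champion by inhibitor recovery on half the benchmark, then compare on the untouched half with bootstrap error bars. A crystal victory means using the crystal. Otherwise, the cutoff stays if its side wins or ties. If an outsider wins beyond the error, it goes, and cluster leaders become my first thing to try.

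My benchmate asks, “But is clustering bound to find you something better?”

No. It usually beats the crystal in those two receptors, but that promises nothing for this enzyme. I'll queue the nine structures and let the reserved compounds decide.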